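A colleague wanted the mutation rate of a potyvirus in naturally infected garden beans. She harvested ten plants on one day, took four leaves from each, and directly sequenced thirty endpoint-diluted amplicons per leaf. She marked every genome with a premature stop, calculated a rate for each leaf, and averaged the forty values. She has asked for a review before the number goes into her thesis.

Most people would begin as she did, scoring each defective genome as one new error. That works only if such genomes never multiply. They can persist, however, and leaves on one plant share an infection, so a single mutation may appear several times in one leaf or in several leaves. Help from intact genomes is the likely explanation, although her sequences cannot demonstrate it. She should recount with the whole plant as the unit.

She should first screen for editing and other hotspots. Plants lack APOBEC3, but an excess of one substitution in a particular context, or the same stop in many plants, would warn of a hotspot or artifact. Such sites need separate analysis, with repeats merged only where common descent is supported.

Next she should compare genomes with their founder lineage's consensus, recording plant, leaf, lineage, position and substitution for each stop made by one base change. After pooling all four leaves, she should count matching stops once. Those from different plants or clearly distinct founders remain separate. The total is N.

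The denominator, T, is the sum of possible stop-creating substitutions at retained sites in all scored genomes. Identical genomes stay in, since each could have revealed a mutation. Assuming equally likely substitutions, μ = 3N/T per nucleotide per cycle, with an exact Poisson interval.

To justify merging, she can calculate the expected coincidental pairs per plant as R × n(n−1)/2 × (μ/3)². For 120 genomes (n), an illustrative 600 possible stops each (R) and μ = 0.00003, this is roughly 0.0004, provided rates are similar across sites.

The thesis should list the repeats, note any linked mutations they share, and retain the unmerged result for comparison. The correction may be smaller than the sampling uncertainty. Inherited single stops and reverse transcription errors probably still raise the estimate, so a different estimator would be a useful check.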